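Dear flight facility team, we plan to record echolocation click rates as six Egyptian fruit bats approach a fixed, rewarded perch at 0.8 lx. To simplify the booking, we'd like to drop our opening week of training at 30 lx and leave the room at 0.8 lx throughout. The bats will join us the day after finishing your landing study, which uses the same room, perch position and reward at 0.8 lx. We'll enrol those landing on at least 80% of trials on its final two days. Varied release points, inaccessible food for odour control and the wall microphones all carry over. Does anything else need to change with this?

The week at 30 lx would presumably teach the bats where the perch is, that it pays, and how to land on it before they have to work in dim light. Dropping it would matter if they arrived without those skills. So how does the task they will have just finished differ from yours?

The room, perch position, reward and illumination are the same, and a one-day handover leaves little opportunity to forget. Landing on at least 80% of trials over the final two days demonstrates competence under the very conditions you will record in. A brighter week would actually introduce a change, followed by another when the lights went down again.

Could familiarity alter the clicking? Practised bats may click differently from newcomers, but your original schedule would also have produced animals familiar with a fixed perch. Likewise, enrolling reliable landers means the results describe proficient bats, which suits a measurement of trained approaches.

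Might they be following a memorised flight path or the smell of food? Varied release points limit the first, and the inaccessible food controls for the second. Both carry over, so the bats meet no new cue at the handover. The wall microphones stay too, leaving no unfamiliar equipment to attract extra investigative clicks and no change in recording geometry.

Is any comparison lost with the bright week? Egyptian fruit bats do adjust their clicking to light level, so recordings at 30 lx would be needed if you wanted to estimate that effect. Your stated aim, however, is click rate during approaches at 0.8 lx, and the brighter period was only for training. The landing study supplies that training, and your enrolment rule confirms that it worked.

Nothing else needs to change. Drop the opening week, keep the room at 0.8 lx, and begin recording when the bats join you.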